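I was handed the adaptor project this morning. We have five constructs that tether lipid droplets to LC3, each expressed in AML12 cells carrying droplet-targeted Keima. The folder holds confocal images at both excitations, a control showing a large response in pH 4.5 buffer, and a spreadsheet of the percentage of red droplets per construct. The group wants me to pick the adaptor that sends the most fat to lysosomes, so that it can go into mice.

Sorting the spreadsheet assumes that a delivered droplet turns red equally often with every construct. But forcing lipid into lysosomes can weaken their acidification, so our best adaptor could be the most undercounted. The buffer control cannot reassure me, because it supplies the very acidity in doubt.

I therefore need new stacks for each construct, with tagged LAMP1 and a neutral lipid stain in separate channels, plus an expression-matched adaptor unable to bind LC3. I'll fix one cutoff at the 99th percentile of background-corrected I560/I440 in neutralized cells. For each construct, I'll find the fraction passing it among LAMP1-enclosed droplets (s), free droplets (b) and all droplets (p). Then (p − b)/(s − b) estimates the share inside lysosomes. Where s nears b, I'll count enclosure directly.

Could a strong adaptor also make lysosomes expel their load? I'll measure surface LAMP1 without permeabilizing, and triglyceride in cells and serum-free medium after about six hours. If there is export, even corrected images cannot settle the ranking.

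Evidence for all this comes mostly from tethered cell lines and uncalibrated dyes. If s stays high throughout and nothing is exported, I can rank by simple thresholding.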